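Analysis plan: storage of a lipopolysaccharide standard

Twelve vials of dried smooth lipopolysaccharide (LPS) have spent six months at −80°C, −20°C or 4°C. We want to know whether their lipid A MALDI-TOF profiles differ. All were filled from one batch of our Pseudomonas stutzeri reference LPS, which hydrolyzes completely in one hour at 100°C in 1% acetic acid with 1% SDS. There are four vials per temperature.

Release conditions need fresh validation when an untested strain enters a comparison. Such a strain may resist a treatment that suits its relatives, possibly because its core differs, and its spectrum may then represent only part of its lipid A. Here every vial contains the same batch from one strain whose cleavage is established. That source of variation is absent, so we will use the standard hydrolysis without a time course or second method. Stronger acid would only risk creating the degradation we want to measure.

Equal masses from all vials will be heated together in 1% acetic acid and 1% SDS at 100°C for one hour. Lipid A will be recovered identically, spotted in random order and measured with fixed instrument settings.

For each vial, we will calculate the share of total lipid A signal in peaks corresponding to loss of phosphate (80 Da) or an acyl chain. Replicate spots will be averaged, and the warmer groups will be compared with the −80°C group, using the vial as the unit of replication.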